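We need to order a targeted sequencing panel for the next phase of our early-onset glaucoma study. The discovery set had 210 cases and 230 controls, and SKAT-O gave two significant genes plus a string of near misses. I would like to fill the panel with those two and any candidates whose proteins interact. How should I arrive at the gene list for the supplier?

Your panel depends on what you heat in HotNet2, which mainly selects connected genes from those supplied. Two are too few, yet padding to 50 or 100 risks a panel dominated by false leads.

First, convert all p-values to Benjamini–Hochberg q-values. Next, choose network genes below 0.5. You will probably have fewer than 20, in which case choose the leading 20 network genes by p-value. Set their heat to −log p and zero the others. Order your two hits plus the subnetwork members whose own variant evidence withstands inspection.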